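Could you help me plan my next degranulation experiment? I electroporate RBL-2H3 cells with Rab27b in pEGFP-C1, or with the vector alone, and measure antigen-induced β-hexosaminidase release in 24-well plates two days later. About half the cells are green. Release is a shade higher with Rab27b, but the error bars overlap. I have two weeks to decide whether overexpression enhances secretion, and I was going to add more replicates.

Only half your cells are green, yet all of them secrete, so the well shows roughly half of any effect. Replicates cannot undo that dilution. Your vector carries neomycin resistance, and although stable lines take a week or more, one day of G418 can bring you to nearly 90% positive cells.

1. Electroporate at least twice your usual cell number, and allow 24 hours of drug-free recovery.
2. Give both Rab27b and vector cultures 0.6 mg/ml G418 from 24 to 48 hours.
3. Wash off dead cells, replate equal numbers of viable survivors, sensitize with IgE and stimulate.
4. Calculate release as supernatant activity divided by supernatant plus lysate activity. Include unstimulated wells for each construct, which should typically stay below 3%.

The evidence for this schedule comes from one laboratory, so first compare the green fraction of live cells with and without drug by flow cytometry. Titrate G418 over the same window if it hardly rises. Run Munc13-4 as a known enhancer before concluding that Rab27b does nothing.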